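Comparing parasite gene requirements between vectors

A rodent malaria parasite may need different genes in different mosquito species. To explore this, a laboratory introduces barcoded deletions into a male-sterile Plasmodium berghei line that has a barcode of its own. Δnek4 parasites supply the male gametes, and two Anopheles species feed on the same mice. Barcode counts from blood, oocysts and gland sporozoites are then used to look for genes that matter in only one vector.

First, pilot the female donor in both vectors, calculating background reads over background plus target reads in every replicate at every stage. With two barcodes per mutant, the answer should remain near 50%. Replace any donor whose share drops or fluctuates much more than in blood, since its own defects could masquerade as vector differences. Normal blood growth is insufficient, because a male-sterility mutation can also matter after fertilization. Δmap2 looks steady in blood yet becomes underrepresented and variable in oocysts and sporozoites. Prefer Δhap2, remembering that this advice has little testing across vectors.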